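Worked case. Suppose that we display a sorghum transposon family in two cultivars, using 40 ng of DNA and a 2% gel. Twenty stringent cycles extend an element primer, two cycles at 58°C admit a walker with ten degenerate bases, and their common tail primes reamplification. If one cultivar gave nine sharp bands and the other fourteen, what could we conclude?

Two routes lead to an amplifiable molecule, and one must clear the same obstacle twice. Where the chance of clearing it is small, squaring that chance can outweigh a large advantage in starting numbers.

The obstacle here is probably inefficient walker priming, needed once for a junction and twice for a fragment unrelated to the element. For illustration, a probability of 0.1% would let 1,000 linear copies outyield 100,000 background site pairs tenfold. A reader who considered only sorghum's abundant repeats could thus dismiss real insertion differences as artifacts.

Because linear amplification is followed by just two permissive cycles, the working conclusion is that the bands are junctions, although they need not represent every insertion. The evidence comes from one maize family, so sorghum calls for a check. Run the first round with each primer separately and with both, then reamplify all three. Discrete bands should appear only with both. If the walker produces them by itself, cut the permissive cycles to one. Finally, clone several bands and confirm that element sequence continues past the primer into the flank.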